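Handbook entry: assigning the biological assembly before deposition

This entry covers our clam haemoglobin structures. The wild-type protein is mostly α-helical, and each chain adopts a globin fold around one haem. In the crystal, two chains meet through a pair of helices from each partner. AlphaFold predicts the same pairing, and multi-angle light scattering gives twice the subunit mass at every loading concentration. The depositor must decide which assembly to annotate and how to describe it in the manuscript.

Follow the standard assignment procedure. Matching crystal, prediction and mass can be deceptive for an extended coiled coil, whose long helices may repack at little energetic cost into hairpins. The resulting dimer is shorter and thicker but equally heavy, so such proteins need their length and cross-sectional radius measured by solution X-ray scattering. Our subunit is already a compact globin with its own core around the haem. It has no extended coiled coil to fold back, and radius guides for helical rods do not apply to it.

1. Generate the symmetry neighbours of the refined model. The asymmetric unit need not correspond to the biological molecule, so every contact should be considered.

2. List the interfaces with PISA and inspect the largest. A biological interface usually buries more surface and packs more closely than a lattice contact.

3. Divide the measured mass by the subunit mass, including haem. A value near two across the elution peak establishes how many chains belong in the assembly.

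4. Superpose the predicted dimer on the crystal pair, and record the r.m.s.d. and the predicted aligned error between chains. This documents that the prediction confidently selects the same contact.

5. Annotate that pair as the biological assembly, supplying any symmetry operator needed to build it. Open the resulting file once, because a mistaken operator will give other users the wrong neighbour.

6. Describe the protein as a homodimer, citing light scattering for the stoichiometry and the crystal structure, supported by prediction, for the interface. Include the buffer and concentrations so that readers know the conditions, and then proceed with deposition.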